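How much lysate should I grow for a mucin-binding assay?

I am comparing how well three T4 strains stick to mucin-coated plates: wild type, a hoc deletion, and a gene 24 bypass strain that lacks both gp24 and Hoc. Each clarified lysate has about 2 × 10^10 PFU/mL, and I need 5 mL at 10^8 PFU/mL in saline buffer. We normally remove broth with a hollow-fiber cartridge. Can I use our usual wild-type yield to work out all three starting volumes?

That yield could badly overestimate your third stock. Hoc matters little for heat or pH tolerance, but T4 lacking both Hoc and gp24 can lose infectivity during hollow-fiber processing, even at low pressure. The membrane retains particles whether or not they survive.

You can afford a 200-fold dilution, so skip concentration. Equilibrate a gravity Sepharose 4B size exclusion column in assay buffer, load a small portion of lysate, and collect the void-volume peak. Preparing all three strains this way, on separate columns, keeps them comparable. Store them cool and near neutral pH, and titer just before the assay. Otherwise, a shortage of live input could look like weak binding.

If you later need the cartridge, pilot an aliquot beside wild type at the intended settings, with an unpumped control in the same buffer. Calculate recovery as (output titer × output volume)/(input titer × input volume), and scale up only if repeated pilots supply enough phage. The evidence for this sensitivity is limited, so your own recovery is the figure to plan with.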